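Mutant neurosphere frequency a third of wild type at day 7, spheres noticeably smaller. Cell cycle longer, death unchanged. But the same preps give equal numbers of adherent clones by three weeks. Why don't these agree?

Most likely the mutant has just as many clone-forming cells, but their spheres haven't reached your size cutoff by day 7. A longer cycle compounds quickly: doubling every 24 hours gives 128 cells in a week, whereas every 36 hours gives about 25. Three weeks of adherent culture lets slow clones catch up and be counted.

The quickest check is to remeasure your day 7 images with no cutoff, looking for an excess of tiny mutant clusters. Then sort one cell per well and score at days 7, 14 and 21, topping up EGF and FGF2 every three days or so. Compare genotypes after equal numbers of doublings, and score adherent clones at day 7 too. If sphere frequency catches up, you have a proliferation defect with no evidence of fewer founders. To test for hidden clones, replate each well of a duplicate plate into your adherent conditions on day 7, including those that look empty, and count the wells that yield colonies.

If the gap persists with single cells, the mutant may depend on attachment, or the adherent conditions may support progenitors that cannot make spheres. Compare laminin-coated and low-attachment wells in identical medium. If the gap vanishes even at day 7 with single cells, aggregation was probably inflating your wild type counts in bulk culture.

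For now, report fewer spheres above threshold at day 7, with sphere size as a separate result. Any claim about self-renewal needs serial replating, normalised to viable cells seeded.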